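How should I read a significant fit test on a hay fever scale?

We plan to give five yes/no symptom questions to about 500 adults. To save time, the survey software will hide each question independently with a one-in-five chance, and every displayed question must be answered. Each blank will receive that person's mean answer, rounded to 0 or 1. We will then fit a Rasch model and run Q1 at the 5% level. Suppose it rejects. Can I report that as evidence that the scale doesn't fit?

Best answer: Yes, you can read that rejection in the usual way.

There is a similar procedure for which the answer would be no. If blanks are filled with rounded Rasch predictions, meaning the likeliest answer given both the person and the item, Q1 rejects a true model most of the time at 20–30% missing. That happens even when the blanks are completely random.

Your fill uses only the person's own mean. On a five-item scale with 20% missing completely at random, this leaves false rejection near 5%, and your software supplies just that kind of missingness. Go ahead as follows.

1. Confirm from the export that about a fifth of the answers are blank, as designed.
2. Fill them as planned, fit the model and run Q1. If p is below 0.05, report evidence of misfit, with the ordinary small risk of a false alarm.
3. Look for its source by comparing observed and expected yes counts for each question across score groups, and reread the questions that stand out. The overall test doesn't identify the cause.
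4. Before removing a question, see whether its misfit persists among people who were shown all five. They will be only about a third of your sample, so a pass there is weak evidence and doesn't cancel the rejection.
5. Obtain difficulties, latent variance and reliability by fitting the observed answers alone with marginal maximum likelihood. If you want scalability H, compute it pairwise.

The last step matters because rounded person means more than double the latent variance in these conditions, and they inflate reliability and scalability. Even a passing Q1 would not make those figures trustworthy.

For the fit decision itself, keep your plan. If Q1 rejects, report it as evidence that the five questions do not follow the Rasch model.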